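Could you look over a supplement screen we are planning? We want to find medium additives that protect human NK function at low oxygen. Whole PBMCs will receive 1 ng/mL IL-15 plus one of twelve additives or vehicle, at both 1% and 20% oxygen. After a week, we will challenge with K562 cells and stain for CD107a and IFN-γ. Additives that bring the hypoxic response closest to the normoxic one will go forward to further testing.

Shift the flow screen to day 3, while there is still suppression to rescue. After a week, even vehicle wells may look protected, because CD107a equalizes and IFN-γ can favour hypoxia, apparently as normoxic cells divide and lose cytokine output. Additives that alter proliferation could then distort your ranking. Keep whole PBMCs, and require a rise in the background-subtracted hypoxic response itself. Confirm hits by target death on day 7, when untreated hypoxic cells still kill poorly. Evidence for this timing is sparse, so first test vehicle cultures on both days with a division dye.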